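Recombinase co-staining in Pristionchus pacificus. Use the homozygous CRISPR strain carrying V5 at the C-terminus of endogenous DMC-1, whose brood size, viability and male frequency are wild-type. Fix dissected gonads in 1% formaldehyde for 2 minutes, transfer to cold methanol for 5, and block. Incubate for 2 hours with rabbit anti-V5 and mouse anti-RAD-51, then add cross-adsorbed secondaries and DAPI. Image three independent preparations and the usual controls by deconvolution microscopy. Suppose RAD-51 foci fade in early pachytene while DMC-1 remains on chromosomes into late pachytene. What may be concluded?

Nuclei progress through meiotic prophase as they move along the gonad, so position and DAPI morphology give their stage. Because both proteins are stained in the same nuclei, their timing can be compared directly, and the earlier RAD-51 foci show that this antibody worked in the same specimen.

For the late signal to be an artefact of tagging, either anti-V5 would have to recognize something else on pachytene chromosomes, or the tag would have to delay DMC-1 removal substantially. Antibody background would appear in untagged animals, one of the usual controls, and cross-adsorbed secondaries keep the two labels separate. V5 is only 14 residues long, and the protein is expressed from its own locus. Every copy in this homozygote is tagged, yet brood size, viability and male frequency are normal, and the last two are sensitive indicators of faulty recombination and chromosome segregation. There is thus no good reason to attribute the pattern to the tag.

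Staining reports where a protein accumulates, so the conclusion concerns localization. DMC-1 and RAD-51 have different dynamics in P. pacificus meiosis: RAD-51 foci are largely lost in early pachytene, while DMC-1 remains chromosome-associated into late pachytene, consistent with the two recombinases having distinct roles.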